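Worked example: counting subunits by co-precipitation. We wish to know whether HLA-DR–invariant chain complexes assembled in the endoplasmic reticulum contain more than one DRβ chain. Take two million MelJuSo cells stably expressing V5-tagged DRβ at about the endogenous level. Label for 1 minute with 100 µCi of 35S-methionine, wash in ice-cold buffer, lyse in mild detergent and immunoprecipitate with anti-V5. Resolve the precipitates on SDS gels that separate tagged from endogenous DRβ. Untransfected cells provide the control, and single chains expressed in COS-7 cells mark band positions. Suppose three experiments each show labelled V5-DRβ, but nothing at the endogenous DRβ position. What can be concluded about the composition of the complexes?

The radiolabel marks only protein synthesised during the pulse. At roughly five residues per second, a DRβ chain takes most of a minute to make, and the label also needs time to enter the precursor pool. The radioactive chains are therefore unfinished or only seconds old at harvest. Folding, disulfide formation, pairing with DRα and assembly on invariant chain take minutes to tens of minutes.

The ice-cold wash removes free label, but also halts that maturation, and lysis dilutes the partners so that it cannot usefully resume. The antibody then treats the two β chains unequally. It captures labelled V5-DRβ directly, even when free or unfolded, whereas labelled endogenous DRβ appears only if it has already joined a complex containing a tagged chain. Older, unlabelled V5-DRβ could supply that partner, but the new endogenous chain must still fold and assemble first. Most would need to do so within seconds for its absence to be informative, which is implausible. Mature mixed complexes could be abundant on the beads and remain invisible.

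The detergent could also split larger complexes, but DR–invariant chain assemblies generally survive mild lysis, so this is a much smaller concern. Untransfected cells establish antibody specificity and the COS-7 chains establish mobility, but neither shows that the labelled material has assembled.

Nothing can therefore be concluded about the number of DRβ chains per complex, since the same result is expected with one or several. The experiment needs about 30 minutes of labelling, or a pulse followed by chases of roughly 15–60 minutes, with endoglycosidase H sensitivity confirming that the material has not passed through the medial Golgi. Absence of endogenous DRβ would support a single β chain only once labelled DRα and invariant chain co-precipitate strongly and a parallel anti-DR precipitation shows that endogenous DRβ is well labelled.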